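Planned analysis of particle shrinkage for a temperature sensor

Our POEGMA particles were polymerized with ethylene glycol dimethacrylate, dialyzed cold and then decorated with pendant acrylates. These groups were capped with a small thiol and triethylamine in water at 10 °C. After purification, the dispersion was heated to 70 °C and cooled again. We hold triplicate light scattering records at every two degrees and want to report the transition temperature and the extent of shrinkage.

A quick verdict that these particles need remaking from organic solvent would discard usable data. That concern belongs to loose chains that are collapsed in water and expected to be joined by a dissolved dithiol and amine. Such aggregates can look convincing while hot yet fall apart in the cold, probably because the reagents stayed outside. Our particles acquired their network from dimethacrylate during polymerization. The thiol served only as a cap, so the standard swelling analysis applies.

1. We will inspect the correlation curves and convert diffusion coefficients to hydrodynamic diameters using the viscosity of water at each temperature.
2. We will flag readings where rising size and polydispersity indicate clumping, and omit them from the fit.
3. We will fit a sigmoid to diameter against temperature and take its midpoint as the transition.
4. We will calculate fractional volume loss from the plateaus as 1 − (hot diameter/cold diameter)³.

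Heating and cooling runs will be reported separately, each with its mean and standard deviation, to show any hysteresis.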